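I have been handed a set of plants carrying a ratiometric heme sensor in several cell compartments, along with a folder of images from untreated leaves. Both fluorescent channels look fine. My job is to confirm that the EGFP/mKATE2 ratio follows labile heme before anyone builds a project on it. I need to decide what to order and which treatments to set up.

I need heme to change inside the cells. Soaking discs in hemin without surfactant may not shift even the cytosol, probably because uptake is poor. I'll therefore use the plant's pathway, giving 24 hours of 0.5 to 2 mM 5-aminolevulinic acid in darkness to raise heme, or 125 to 500 µM gabaculine to lower it. Against mocks, the ratio should fall and rise, respectively, in the cytosol, plastids and mitochondria. Nuclei will probably barely budge. Other labs' findings are mixed, so I'll test hemin alongside.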